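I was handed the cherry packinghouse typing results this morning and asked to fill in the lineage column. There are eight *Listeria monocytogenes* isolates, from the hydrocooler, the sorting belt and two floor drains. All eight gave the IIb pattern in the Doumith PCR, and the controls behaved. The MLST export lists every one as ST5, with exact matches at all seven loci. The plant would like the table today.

Is there any reason to hesitate over reading IIb as lineage I? That reading fails when a lineage III strain carries ORF2819 and so produces the same bands. Fruit packinghouses can hold plenty of lineage III, so the source makes it worth a moment's thought. The isolate to worry about would have an unfamiliar sequence type, particularly one two or more loci away from everything known. I would leave that one unconfirmed until I had placed it on a tree with references from the four lineages.

These are all ST5, though, with complete matches. ST5 is a well-established member of clonal complex 5 in lineage I. Its lineage already rests on sequence evidence, and IIb is the pattern I would expect from it. A new tree would only repeat what is known, and this question gives me no reason to order genomes.

I am entering lineage I for all eight, with ST5, CC5 and PCR serogroup IIb in the neighboring columns. The table can go out this afternoon.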